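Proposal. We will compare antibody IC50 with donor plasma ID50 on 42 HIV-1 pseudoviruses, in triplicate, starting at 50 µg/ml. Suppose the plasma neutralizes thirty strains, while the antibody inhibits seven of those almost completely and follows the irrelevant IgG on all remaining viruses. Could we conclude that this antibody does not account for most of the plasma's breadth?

Review. The inference rests on failures to pass a fixed threshold, so I considered whether real but modest responses could be concealed among them. That happens when a class of true positives cannot attain the required score. In neutralization assays, curves that flatten below 50% are labelled resistant, and an antibody that tracks the plasma well can then appear narrow.

For that to occur, there must be partial curves. In the outcome described, every response approaches completion, and every other curve is indistinguishable from the negative control. A lower cutoff would have nothing to recover.

IC50 is the appropriate measure under these conditions, and the conclusion would follow as worded. The applicants should proceed with their analysis and report that the antibody covers seven of the thirty plasma-sensitive strains.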